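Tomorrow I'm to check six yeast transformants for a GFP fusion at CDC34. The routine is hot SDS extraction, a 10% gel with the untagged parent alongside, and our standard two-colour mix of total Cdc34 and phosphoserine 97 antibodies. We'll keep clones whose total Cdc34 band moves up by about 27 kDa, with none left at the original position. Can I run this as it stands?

Mistaking a background band for the fusion is the usual fear, but the parent lane takes care of that.

I do notice that I'm probing a modification after a harsh preparation, which can lose that signal while retaining the protein. Hot SDS can do so at serine 97, for unknown reasons, so my phospho channel may be empty.

That would mislead me only if I drew a conclusion about phosphorylation. Clones are being chosen by the position of total Cdc34, which remains detectable after this extraction. I'd keep the same ones whether the phospho channel was bright or blank.

I'll use hot SDS as written and freeze the clones that show only the shifted band.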